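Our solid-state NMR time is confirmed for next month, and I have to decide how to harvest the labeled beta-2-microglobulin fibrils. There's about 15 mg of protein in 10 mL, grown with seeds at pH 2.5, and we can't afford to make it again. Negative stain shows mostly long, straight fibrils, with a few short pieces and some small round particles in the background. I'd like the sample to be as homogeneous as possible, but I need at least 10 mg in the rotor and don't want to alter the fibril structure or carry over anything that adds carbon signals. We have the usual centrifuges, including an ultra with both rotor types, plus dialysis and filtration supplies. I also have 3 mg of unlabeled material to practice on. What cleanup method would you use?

I'd pellet the fibrils and wash them in their own pH 2.5 solution, or dilute HCl at matching pH and salt if your buffer contains carbon. Sucrose gradients add carbon, filters trap fibrils, and dialysis retains the round particles.

Rehearse with identically grown unlabeled fibrils. Try 20,000g for 20 minutes, which should leave most small species suspended, then wash twice without sonicating. Check the pellet by EM and supernatants by A280. Aim for 80% recovery to allow for packing losses, spinning harder if needed. A few short pieces are fine, since they probably share the same fold.

Repeat with the labeled batch, compact it at 100,000g or more for an hour in the swinging bucket, and spin it wet into the NMR rotor. Keep every supernatant until you've confirmed 10 mg.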